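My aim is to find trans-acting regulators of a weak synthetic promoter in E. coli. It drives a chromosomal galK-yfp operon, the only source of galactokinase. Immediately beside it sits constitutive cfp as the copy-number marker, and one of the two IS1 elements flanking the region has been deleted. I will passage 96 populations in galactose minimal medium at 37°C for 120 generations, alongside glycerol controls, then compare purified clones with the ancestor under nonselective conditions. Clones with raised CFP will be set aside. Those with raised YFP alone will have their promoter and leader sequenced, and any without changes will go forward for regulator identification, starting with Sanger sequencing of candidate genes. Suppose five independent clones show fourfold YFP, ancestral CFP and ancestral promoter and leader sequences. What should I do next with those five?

Growth on galactose rewards anything that makes more galactokinase, and a trans-acting mutation is only one way to get it. A fourfold rise in purified clones under nonselective conditions is unlikely to be noise or lingering physiological adaptation. A general change in cell size or protein content should have moved CFP too. The sequencing excludes promoter and leader mutations, at least in whatever copies my primers amplify.

That leaves dosage, which I have judged entirely by CFP. But CFP counts copies of cfp, and selection acts on galK. Must the two be copied together? Recombination between the flanking IS1 elements would have carried both, but I removed that route by deleting one. Duplications can still form more rarely, at short repeats or through the remaining element, and their endpoints need not enclose cfp. Being adjacent makes a breakpoint between the genes uncommon, yet I am selecting in 96 populations for 120 generations, and then discarding the amplifications that do include cfp. My screen enriches for precisely the exceptions.

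Once such a duplication exists, it provides its own long homology and can expand readily. Four copies of galK-yfp would give about fourfold YFP, ancestral CFP and a perfectly ancestral Sanger trace, since every copy carries the same promoter. Five independent clones could simply mean that this route is accessible. The glycerol controls would not distinguish it, since both explanations depend on galactose selection, and although arrays are unstable, they can easily persist through purification. I could then sequence candidate regulators indefinitely, finding nothing or blaming a passenger mutation.

I cannot say how many of the five are amplified, but none has yet earned the label of regulatory mutant. Before any candidate sequencing, I will measure galK and yfp copy number directly by quantitative PCR, relative to cfp and to the ancestor. Because arrays can shrink during growth, I will take the DNA from the same cultures in which I measure fluorescence. Only clones that are bright with a single copy will go forward.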